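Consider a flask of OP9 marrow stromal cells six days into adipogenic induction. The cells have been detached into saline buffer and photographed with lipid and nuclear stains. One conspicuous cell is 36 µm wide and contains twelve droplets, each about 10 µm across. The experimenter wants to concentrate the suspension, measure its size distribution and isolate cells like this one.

A cell's direction of travel depends on its density. If lipid at 0.91 g/mL occupies a volume fraction f, and the remainder has density 1.06 g/mL, adding the masses gives:

Density ≈ 0.91f + 1.06(1 − f).

Rising through buffer near 1.00 g/mL therefore requires f above about 0.4. Since sphere volume scales with diameter cubed:

f = Σ(droplet diameter³)/(cell diameter³).

Here f = 12 × 10³/36³ ≈ 0.26, giving 1.02 g/mL. This cell should sink despite its fatty appearance, so skimming would miss it.

Indeed, expect such OP9 pellets to include every stage, approximately 7–40 µm, with numerous cells beyond 35 µm. Low lipid fraction remains untested as the cause, however. Adipocytes from human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can float, and the discrepancy is unresolved.

The procedure must therefore allow for either outcome. Hold back a mixed aliquot, spin the rest gently and examine pellet, supernatant and surface before discarding any. Verify recovery against the aliquot's counts and diameters, especially above 30 µm. Take and wash a buoyant layer if present. For sedimented adipocytes or defined diameters, use gentle size separation, such as calibrated deterministic lateral displacement.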